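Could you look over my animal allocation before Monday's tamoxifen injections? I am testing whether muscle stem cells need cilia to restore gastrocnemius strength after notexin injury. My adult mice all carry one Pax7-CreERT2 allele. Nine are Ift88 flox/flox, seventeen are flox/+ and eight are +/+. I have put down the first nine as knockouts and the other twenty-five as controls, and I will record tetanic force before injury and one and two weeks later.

Use only the eight +/+ mice as controls, and analyze the seventeen flox/+ mice separately. Tamoxifen will delete one Ift88 copy in their muscle stem cells, which can reduce both ciliation and regeneration. Pooling multiplies the knockout effect by (1 − ph), where p is the heterozygote share of controls and h is their fraction of the knockout deficit. With your p of 17/25, a halfway deficit would hide about a third of the effect. Evidence on h is limited, so compare force recovery and percent ciliated stem cells across all three genotypes.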